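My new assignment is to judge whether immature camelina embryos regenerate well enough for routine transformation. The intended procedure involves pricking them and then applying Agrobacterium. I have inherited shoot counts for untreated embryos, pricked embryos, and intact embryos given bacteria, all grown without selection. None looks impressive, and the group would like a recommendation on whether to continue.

No embryo in these records received both the needle and the bacteria. That gap matters, because inoculation can leave intact camelina embryos unchanged yet more than double the shoots from pricked ones. My best existing count therefore sets no upper limit. The effect has little replication behind it, so I will test it here. I will prick and immediately inoculate at least three dishes of 20 embryos, repeat the other treatments alongside, and withhold selection. My recommendation will rest on the combination's shoots per starting embryo at ten weeks.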